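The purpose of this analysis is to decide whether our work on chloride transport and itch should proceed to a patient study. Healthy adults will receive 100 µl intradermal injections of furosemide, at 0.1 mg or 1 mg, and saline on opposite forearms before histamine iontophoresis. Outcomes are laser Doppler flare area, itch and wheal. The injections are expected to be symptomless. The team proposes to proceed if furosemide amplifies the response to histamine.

The pretreatment is injected into the very skin being imaged, where it can cause flare without itch or wheal. We anticipate about 3 cm² from saline and a further 3–4 cm² from 1 mg furosemide. Comparing only histamine-treated sites could therefore trigger a patient study when no amplification exists. These expectations rest on little evidence, and laboratories differ, so the analyst must verify them locally.

1. We will first pilot both doses without histamine, each paired with equal-volume saline on the other arm. Itch and wheal will be scored separately from flare.
2. A field of about 25 cm² will be scanned before injection and at one-minute intervals for ten minutes.
3. Each site's cutoff will be its baseline pixel mean plus two standard deviations. Area will equal the number of contiguous pixels above the cutoff around the injection, multiplied by pixel area.
4. We will plot within-person drug minus saline over time and check that it increases with dose. The variability of pilot differences will guide enrolment.
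5. Every main-study participant will contribute drug with histamine (A), saline with histamine (B), drug alone (C) and saline alone (D). Scans and ratings will share the same delay, since injection itself can temporarily alter sensation.
6. The primary estimate will be (A − B) − (C − D), with its confidence interval. It will be read cautiously because overlapping flares are not necessarily additive.
7. A positive A − B of similar size to C − D will not meet the criterion for proceeding. A clearly positive primary estimate will support further work.

Neither outcome will establish a role for the transporter NKCC1. The furosemide solution is alkaline, so follow-up would use a pH-matched vehicle to examine formulation effects and an anaesthetised site to examine neural involvement. Any patient study will need its own injection-only measurements, because values from healthy skin cannot be carried over.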